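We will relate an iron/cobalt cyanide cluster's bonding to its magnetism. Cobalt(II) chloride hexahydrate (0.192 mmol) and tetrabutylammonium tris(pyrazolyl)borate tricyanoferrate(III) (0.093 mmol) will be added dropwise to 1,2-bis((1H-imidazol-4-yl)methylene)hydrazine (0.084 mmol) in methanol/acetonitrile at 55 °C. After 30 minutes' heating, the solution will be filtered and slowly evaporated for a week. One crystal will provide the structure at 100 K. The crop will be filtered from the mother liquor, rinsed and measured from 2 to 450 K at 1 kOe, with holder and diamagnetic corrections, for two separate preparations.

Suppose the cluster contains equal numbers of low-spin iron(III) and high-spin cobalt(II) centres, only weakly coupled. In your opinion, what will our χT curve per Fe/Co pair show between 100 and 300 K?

With weak coupling, the two centres should contribute almost additively in this range. Low-spin iron(III) in this building block gives roughly 0.6–0.7 cm³ K mol⁻¹, and octahedral high-spin cobalt(II) roughly 2.7–3.3 at room temperature. Both have orbital contributions, so the spin-only sum of 2.25 would be too low.

The main thing that could change the shape is electron transfer to give diamagnetic low-spin iron(II)/cobalt(III) pairs. Cyanide-bridged Fe/Co clusters can do this, and because the balance depends on solvation and hydrogen bonding, a filtered crop need not behave like a crystal cooled straight from its liquor. However, it requires closely matched energies for the two states. If your 100 K structure shows the assumed state, with Co–N distances near 2.1 Å rather than 1.9 Å, warming will only favour that state further. Drying or slower cooling would have to tip the balance, which is possible, but nothing given makes it the likeliest outcome. Record the low-temperature data before heating to 450 K, since that excursion may irreversibly desolvate the sample.

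You also use about twice as much cobalt as iron. Retained cobalt salt would inflate χT, but shifting it by 10% would take roughly one extra cobalt per seven or eight pairs, which is a lot for rinsed crystals. A chlorocobaltate counterion would be evident in the structure and should be counted explicitly.

I expect a smooth, fairly flat paramagnetic curve, at roughly 3.3–4.0 cm³ K mol⁻¹ per Fe/Co pair at 300 K, easing to roughly 2.8–3.5 at 100 K, without an abrupt step or hysteresis. That gentle decline would mainly reflect depopulation of spin–orbit levels, especially on cobalt, so it should not by itself be read as antiferromagnetic coupling or charge transfer.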